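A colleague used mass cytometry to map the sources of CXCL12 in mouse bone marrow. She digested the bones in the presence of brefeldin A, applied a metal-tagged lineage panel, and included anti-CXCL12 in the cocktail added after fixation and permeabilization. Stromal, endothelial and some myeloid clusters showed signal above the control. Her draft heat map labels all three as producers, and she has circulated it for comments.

The producer labels go beyond the data. A metal-tagged antibody, like a fluorescent one, binds CXCL12 on both sides of a permeabilized membrane, and the instrument reports the sum. Clusters that collect chemokine through receptors or heparan sulfate can therefore resemble sources. Neither blocking secretion nor running an isotype distinguishes them.

She should split a fresh digest, giving one half anti-CXCL12 on ice before fixation and permeabilization, and the other half the same conjugate at the same concentration afterward. Each half needs its own background control and matching acquisition settings. For every cluster, she should subtract the surface median from the total median, using background-corrected counts without the arcsinh transformation. The difference is only a rough guide to internal protein, because fixation affects binding.

She should then consult single-cell RNA data for the matching populations, since endocytosed chemokine is also internal. Only clusters with both internal protein and transcript should keep the label. Evidence from tumors is too limited to predict how much capture she will find in marrow.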